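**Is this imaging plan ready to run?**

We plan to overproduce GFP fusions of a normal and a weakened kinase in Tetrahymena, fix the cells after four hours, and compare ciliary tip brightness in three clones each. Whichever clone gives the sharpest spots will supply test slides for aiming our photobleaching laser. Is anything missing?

**Best answer**

You are viewing a mutant through a single label, which usually gives me pause. Labels bring their own contacts, and these can matter in one variant but not another. GFP can make an overproduced, weakened kinase collect at ciliary tips while the active fusion doesn't, probably by sticking to itself where concentrated.

That misleads you only if you draw conclusions about the kinase. Your slides just need small fluorescent targets, and a spot created by the tag bleaches as usefully as any other.

Go ahead with GFP alone. Image all clones with identical settings, choose the one with the most compact, bright, unsaturated spots, and make your slides from it.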